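Would you throw away an engineered plant whose transcript levels looked normal? Arabidopsis with added copies of its thiamin genes can look just like that while making far more free thiamin. Its own copies probably quieten down, and the assay counts both kinds together. An ordinary total, you see, is no guarantee of ordinary parts.

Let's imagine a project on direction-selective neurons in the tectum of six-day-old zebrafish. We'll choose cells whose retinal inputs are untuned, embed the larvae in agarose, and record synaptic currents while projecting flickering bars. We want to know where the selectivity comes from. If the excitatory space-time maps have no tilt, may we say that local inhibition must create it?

Think of the retinal axons as the gene copies, and the patch pipette as the assay that can't tell them apart. We don't need one input to suppress another. It's enough that each bar activates many overlapping fields, whose separate outlines vanish in the total. Like the grower discarding a productive plant, we could discard a working excitatory mechanism, and hand the credit to inhibition by default.

Here is what you couldn't guess from the plant. In simulations, timing differences show up in the summed map, whereas differences in field size, orientation or surround don't, despite producing almost as much selectivity. We should suspect the same blind spot in fish. So lead with measurements of single inputs. Image glutamate in small regions across the dendrites, present bars at several orientations, and extract each input's spatial profile and time course. Ask whether these change along the preferred axis, and whether their sum predicts new motion responses at several speeds. Inhibition may still contribute, but that claim needs its own recordings.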